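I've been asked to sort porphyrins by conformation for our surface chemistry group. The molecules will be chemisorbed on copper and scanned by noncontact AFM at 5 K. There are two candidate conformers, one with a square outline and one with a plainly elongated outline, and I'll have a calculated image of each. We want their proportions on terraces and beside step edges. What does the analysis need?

The main job is to correlate each molecule with both calculated images, searching over position and in-plane rotation, and keep the better match.

I know why that would worry me in a high-speed movie of a protein in liquid. An AFM builds its picture line by line, and a molecule that shifts or rocks along the way leaves a composite of several poses. For a membrane protein complex in simulation, that takes away more than half of static fitting's exact-state accuracy. There I would default to a classifier and denoiser trained on line-jittered images.

But these porphyrins will be bound to copper at 5 K. They lack the thermal energy to diffuse, turn or switch conformation during a scan, so the first and last lines see the same object in the same place. A static template describes exactly that, and square versus elongated leaves no fine distinction for the score to struggle with.

I'll run the ordinary template fit and tabulate the two conformers separately for terraces and step edges.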